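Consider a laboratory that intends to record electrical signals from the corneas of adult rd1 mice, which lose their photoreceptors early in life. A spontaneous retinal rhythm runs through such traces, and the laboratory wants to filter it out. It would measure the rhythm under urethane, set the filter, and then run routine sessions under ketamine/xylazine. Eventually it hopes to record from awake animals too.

**1. What will the filter do in the routine sessions?**

It will let most of the rhythm through. The adult rd1 corneal peak is near 7-8 Hz and about 1 Hz wide with urethane, but roughly 10-15 Hz and 5 Hz wide with ketamine/xylazine. The rejected band will be both too low and too narrow.

**2. How should the settings be obtained?**

Use mice of the experimental age under the routine anaesthetic, since the ketamine/xylazine peak also rises with age. Record in darkness, average spectra from five-second epochs, and fit log power with a background plus Gaussian peaks. As a first attempt, centre a tunable filter on the median peak and make it cover the animals' spread. Then inspect the filtered spectra to see whether the oscillation has gone.

**3. Which settings should be carried over to awake mice?**

Neither set should be adopted, because it remains unsettled which spectrum is nearer the waking one. Obtain an awake recording and set that filter from it.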